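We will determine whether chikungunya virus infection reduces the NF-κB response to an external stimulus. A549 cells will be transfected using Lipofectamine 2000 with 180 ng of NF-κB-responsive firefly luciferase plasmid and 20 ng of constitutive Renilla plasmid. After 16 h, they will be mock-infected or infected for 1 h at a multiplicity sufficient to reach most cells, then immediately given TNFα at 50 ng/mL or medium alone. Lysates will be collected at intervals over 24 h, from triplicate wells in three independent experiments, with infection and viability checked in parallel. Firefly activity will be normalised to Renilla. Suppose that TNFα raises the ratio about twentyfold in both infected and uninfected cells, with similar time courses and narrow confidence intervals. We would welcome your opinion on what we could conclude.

A negative result is informative here because the induction is large, the intervals are narrow, most cells are exposed to virus, and viability is monitored. Renilla corrects for transfection differences and general changes in expression, so the ratio reports the NF-κB response relative to that background.

TNFα at 50 ng/mL is probably near saturation, which raises the question of whether it could hide partial inhibition. That would require a block weak enough, and far enough upstream, for spare signalling capacity to absorb it without altering even the rise of the response. Extra ligand would not readily overcome a substantial block of IκB degradation, p65 nuclear entry or transcription. With matching curves throughout, the dose is unlikely to be concealing a major effect. The timing does define the claim, since stimulation begins before viral proteins have accumulated.

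You could conclude that chikungunya virus does not appreciably reduce NF-κB reporter activation in A549 cells given this dose of TNFα at the start of infection and followed for 24 h.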